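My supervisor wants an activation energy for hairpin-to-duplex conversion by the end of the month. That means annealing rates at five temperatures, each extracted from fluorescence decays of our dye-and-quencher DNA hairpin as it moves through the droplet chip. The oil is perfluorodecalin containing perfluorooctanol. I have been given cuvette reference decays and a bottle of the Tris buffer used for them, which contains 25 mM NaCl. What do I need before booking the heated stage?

I need a saltier buffer first. With this oil, low salt can change the hairpin's decay in droplets while cuvette measurements look normal. Fitting against the existing references could then bias every rate, and the Arrhenius slope with them. I will use 150 mM NaCl in all aqueous feeds and remeasure hairpin and duplex in both formats at each temperature. That figure comes from a single system, so I will increase it if the formats disagree. Once one concentration gives agreement throughout, I can collect the rates.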